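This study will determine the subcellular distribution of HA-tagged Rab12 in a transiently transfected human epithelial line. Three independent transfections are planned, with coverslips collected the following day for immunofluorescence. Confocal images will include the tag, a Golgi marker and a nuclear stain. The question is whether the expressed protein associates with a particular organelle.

**Rationale.** Direct fixation alone will not be used to call the protein cytosolic. In HeLa cells, overexpressed Rab12 carrying HA at either terminus appears diffuse when fixed directly, but displays a Golgi pattern after cold digitonin and washing. Results are mixed across laboratories, so we will check both preparations in our line.

**Preparation.** The essential requirement is that the cytosol be washed away before any fixative is added.

1. Live cells will receive two washes in 1× buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate).
2. They will spend 5 minutes on ice in that buffer with 40 µg/mL digitonin.
3. One 1× wash, 5 minutes in 5× buffer and a final 1× wash will follow.
4. Cells will then be fixed and stained for HA, the Golgi marker and nuclei.

**Controls.** Every transfection will include directly fixed cells. Untransfected cells will define background, and cells expressing soluble GFP will report washout. A further extracted coverslip will receive only 1× washes, since the concentrated wash may be unnecessary. Runs that retain GFP after extraction will be repeated.

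**Scoring.** We will classify HA-positive cells as diffuse, overlapping the Golgi marker or concentrated elsewhere, and summarize each transfection separately. Dim, directly fixed cells will be scored as their own group. Extracted images will be described as showing wash-resistant Rab12, and any statement about the soluble pool will rest on direct fixation.

**Decision.** If direct fixation resolves membranes clearly, it will be our primary preparation. If Golgi overlap appears in both extracted cells and dim, directly fixed cells, we will report support for a Golgi pool in intact cells. If the retained signal is missing, lies elsewhere or has no counterpart without extraction, we will obtain live images or endogenous staining before reporting a location.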